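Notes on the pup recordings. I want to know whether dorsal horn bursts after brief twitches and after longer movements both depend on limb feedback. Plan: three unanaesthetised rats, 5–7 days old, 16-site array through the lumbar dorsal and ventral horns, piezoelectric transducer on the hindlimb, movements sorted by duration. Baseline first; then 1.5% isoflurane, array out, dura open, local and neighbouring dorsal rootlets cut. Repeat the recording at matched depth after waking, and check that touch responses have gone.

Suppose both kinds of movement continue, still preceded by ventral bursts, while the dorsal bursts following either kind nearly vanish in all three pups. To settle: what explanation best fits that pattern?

Let's draw two routes to the dorsal horn. In one, the ventral horn fires, the limb moves, and sensory signals return through the dorsal roots. In the other, motor circuits send a copy of their command directly within the cord. Cutting the rootlets breaks the first route and should spare the second, so an internal copy predicts that dorsal bursts survive.

Before we accept their loss as the answer, could opening the dura and reinserting the array, or lingering isoflurane, simply have depressed the cord? That would have to nearly silence the dorsal horn in all three pups while leaving ventral bursts and both kinds of movement running. Isoflurane clears quickly, and we record after waking, with working motor circuits on the same array, so general depression fits poorly.

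Local damage is the fairer worry, because the dorsal horn lies nearest the surgery. Lost touch responses can't exclude it, since either injury or a successful cut would remove them. But the rootlets are cut outside the cord, the baseline bursts were themselves recorded with an array inserted, and matched depth puts us back in the same layers. We would need severe, selective damage three times over, whereas some patchy loss of units is more plausible. Remaining spontaneous dorsal spikes would be reassuring, and a sham operation would tighten the case, but injury is an unlikely main cause.

So our best explanation is that dorsal bursts after both brief twitches and longer movements are driven mainly by sensory feedback from the moving limb, arriving through the dorsal roots. The ventral bursts and movements are generated centrally and don't need that feedback. We haven't separated skin from muscle afferents or excluded a weak or inhibitory internal signal, but a motor copy alone doesn't account for these bursts.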